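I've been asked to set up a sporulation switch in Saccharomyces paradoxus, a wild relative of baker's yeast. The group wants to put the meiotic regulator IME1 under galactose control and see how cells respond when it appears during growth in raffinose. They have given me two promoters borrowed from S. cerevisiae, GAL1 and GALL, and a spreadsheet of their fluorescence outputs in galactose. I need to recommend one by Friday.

GALL tempts me, but this spreadsheet says nothing about silence. In S. cerevisiae, GALL is roughly fiftyfold weaker yet leaks more in raffinose, probably because full Gal80 repression needs the Gal4 site pair that the truncation splits. GAL1 is my starting choice, though I can't assume the ranking crosses species.

I'll integrate single copies driving degron-free GFP, so faint expression accumulates, and measure in raffinose, since glucose would mask differences. I'll subtract medium-matched reporter-free cells, divide by corrected induced GAL1, and recommend the tightest promoter that induces adequately.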